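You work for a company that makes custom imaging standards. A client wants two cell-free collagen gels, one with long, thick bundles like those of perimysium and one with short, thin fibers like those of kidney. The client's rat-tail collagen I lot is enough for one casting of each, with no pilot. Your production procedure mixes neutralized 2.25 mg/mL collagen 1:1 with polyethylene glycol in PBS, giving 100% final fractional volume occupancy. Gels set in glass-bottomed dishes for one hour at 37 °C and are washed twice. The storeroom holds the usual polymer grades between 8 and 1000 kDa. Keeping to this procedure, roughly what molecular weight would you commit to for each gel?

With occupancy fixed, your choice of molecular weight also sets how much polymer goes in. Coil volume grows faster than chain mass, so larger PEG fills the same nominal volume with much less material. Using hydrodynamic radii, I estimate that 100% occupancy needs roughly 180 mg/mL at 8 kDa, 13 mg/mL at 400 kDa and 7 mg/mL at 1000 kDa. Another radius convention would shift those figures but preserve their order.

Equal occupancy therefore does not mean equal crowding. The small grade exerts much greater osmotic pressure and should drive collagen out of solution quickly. Does that stronger push merely start more fibrils, or does it also press them together? More nuclei would divide the collagen into a finer mesh. But polymer excluded from the gaps between fibrils also drives them side by side, so even thin ones could end up in thick bundles. The largest grade attracts over a longer range but much more weakly, and its more viscous solution may hinder fibrils from meeting and aligning.

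These effects compete, and the winner has to be learned by casting gels and imaging them, for example by confocal reflectance. At full occupancy, the experimentally observed pattern is that 8 kDa gives long, thick bundles, middle grades give intermediate fibers, and 1000 kDa gives short, thin ones. The evidence is narrow, though it concerns rat-tail collagen under conditions like yours, and viscosity remains only a possible explanation.

Use 8 kDa PEG for the perimysium-like gel and about 1000 kDa for the kidney-like gel, each at 100% final occupancy. The dimensions may not match the tissues exactly, so measure both finished gels before labeling them as standards.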